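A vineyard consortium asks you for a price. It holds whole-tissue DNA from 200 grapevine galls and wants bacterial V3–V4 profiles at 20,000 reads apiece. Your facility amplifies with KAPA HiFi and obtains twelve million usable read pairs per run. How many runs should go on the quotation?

Simple division says one, but ordinary primers would spend it on organelles. Use a reverse primer whose terminal base mismatches chloroplast. Because KAPA's proofreading should erase that difference, join the last two bases with a phosphorothioate bond, or substitute non-proofreading Taq. Reports conflict, so make the quotation conditional on a pilot showing chloroplast almost gone. Only then assume 30–90% bacteria, with mostly mitochondria left over. Taking 0.3 and a pooling margin of 1.5, capacity is 12,000,000 × 0.3 / (20,000 × 1.5), or 120 samples. Provisionally quote two runs.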